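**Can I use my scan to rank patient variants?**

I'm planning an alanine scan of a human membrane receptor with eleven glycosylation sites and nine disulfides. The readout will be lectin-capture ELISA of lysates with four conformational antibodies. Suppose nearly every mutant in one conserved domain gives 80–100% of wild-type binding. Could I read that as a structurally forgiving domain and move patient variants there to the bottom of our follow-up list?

**Best answer**

That result would show that those mutants bind your antibodies after solubilization and capture. It would not justify demoting the variants.

In hepatitis C virus E1E2, another membrane protein loaded with glycans and disulfides, a region can look forgiving by this ELISA although many of its mutants look misfolded by flow cytometry and most have impaired function. The reason for the mismatch is unknown, and neither format is established as the truer measure of folding. Your receptor may or may not show it, so check a sample, which costs a few plates.

1. Titrate all four antibodies on wild type to find the linear range in each format. For cytometry, start around 0.33–2.0 μg/ml and aim for signal above five times background.
2. Choose about ten passing mutants. Include buried and conserved residues, especially those altered in patients.
3. Transfect in replicate, with wild-type, mock, known misfolded and expression controls.
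4. Lyse part of each transfection for ELISA at both your standard and linear-range dilutions. Fix the rest in 4% paraformaldehyde, permeabilize with 0.1% saponin and stain with the same panel for cytometry.
5. Subtract the mock signal and express binding as a percentage of wild type. Separately for each format, flag possible global misfolding when all four antibodies are under 50%.

If the formats give the same calls, keep your ELISA and spot-check the mutants that matter. If they match only after dilution, use the diluted assay. If they still differ, run the whole domain both ways, mark the discordant mutants as format-dependent and make no claim of tolerance without independent stability or functional support.

Whatever happens, state which assay showed retained binding. Mutants can pass both and still fail to work, and a patient's substitution may behave differently from alanine. Keep the variants at their present priority until you have tested the actual substitutions for receptor function.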